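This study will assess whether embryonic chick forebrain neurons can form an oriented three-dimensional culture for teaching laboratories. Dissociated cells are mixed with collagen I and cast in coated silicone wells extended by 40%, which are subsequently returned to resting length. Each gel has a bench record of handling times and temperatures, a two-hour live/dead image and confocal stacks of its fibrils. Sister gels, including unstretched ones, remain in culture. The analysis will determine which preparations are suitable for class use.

Gels will first be classified by the state of the collagen when the well was relaxed. Early release means that it was partly liquid, with fibrils just emerging, typically after five minutes at room temperature. Late release means that it had set. Intermediate holds will be reported separately, because good alignment does not establish their safety.

The primary endpoint will be survival on day 3 or later relative to unstretched sisters, measured by both live/dead counts and metabolic activity. Two-hour images will not qualify any preparation. Compression of set collagen can kill most embedded neurons over three days, including cells that were still spherical and initially stained as live, whereas equal strain applied early preserves them.

Alignment will be scored separately at several depths as the mean of cos(2θ), where θ is the fibril or neurite angle from the direction perpendicular to stretch. Zero denotes no net alignment and one denotes perfect alignment.

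Late-release preparations will be recast with early release. Delayed death is documented only for embryonic hippocampal neurons at 50% stretch, so their day 3 survival will still be measured and reported.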